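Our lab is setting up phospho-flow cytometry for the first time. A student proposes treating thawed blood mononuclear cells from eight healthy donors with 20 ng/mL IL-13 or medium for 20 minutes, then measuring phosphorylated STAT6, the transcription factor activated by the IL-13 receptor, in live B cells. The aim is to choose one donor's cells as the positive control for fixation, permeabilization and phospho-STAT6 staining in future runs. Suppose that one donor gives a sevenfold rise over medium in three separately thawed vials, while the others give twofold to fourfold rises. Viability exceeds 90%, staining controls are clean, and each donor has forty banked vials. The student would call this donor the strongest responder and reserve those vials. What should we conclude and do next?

What this control has to do is give a large, repeatable signal that disappears when fixation, permeabilization or staining fails. Is there any reason this donor's cells might not?

The familiar stimulus for STAT6 is IL-4, and substituting IL-13 requires the gated cells to carry its receptor. That would worry me in T cells or mouse B cells. I know as background that human B cells express IL-13 receptor alpha 1, and all eight donors respond here, so the substitution holds.

Could sevenfold be the lucky top of eight noisy measurements? With one vial it could, but it appeared in three separate thaws, well clear of the others at twofold to fourfold. Those repeats also show that the response survives freezing, which is how the cells will always be used. Dying cells or nonspecific staining are poor explanations, given viability above 90%, clean controls and a signal that depends on adding cytokine.

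A high ratio might reflect a low baseline, a larger share of responsive naive B cells, or something about the day the blood was drawn. I would need to separate these if the student were claiming that this person has intrinsically stronger IL-13 signalling, since repeated thaws do not amount to repeated blood draws. But the student is choosing among banked vials, and whatever produced the advantage is frozen into them. Further draws or receptor measurements would not change the choice.

I also wonder whether a strong responder could conceal a partly failed stain. Poorer staining should still shrink the separation between stimulated and medium-treated cells, and a wider, reproducible starting gap gives more room to see that happen.

None of these objections holds for the stated purpose, so I am confident the student is right. This donor is the strongest responder of the eight under these conditions. We should reserve the remaining vials and use them as the positive control, with the same IL-13 and medium treatments.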